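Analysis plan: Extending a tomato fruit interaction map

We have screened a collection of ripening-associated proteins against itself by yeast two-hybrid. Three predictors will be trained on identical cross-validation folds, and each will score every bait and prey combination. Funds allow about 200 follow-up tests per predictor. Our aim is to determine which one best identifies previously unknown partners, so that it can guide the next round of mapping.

The primary endpoint will be precision among pairs of different proteins. Self-interactions are typically far denser, so pooled precision can reward a predictor that finds almost no partners. Follow-up assays would share that bias, because homodimers really do bind.

1. We will calculate base rates. For N proteins, S self-interactions and E interactions between different proteins, these are S/N and E/[N(N−1)/2]. Their ratio estimates the advantage of merely guessing self-pairs.

2. We will tabulate self-pairs in each predictor's top 200, its held-out hits and, later, its confirmations. Counting distinct proteins is no substitute, since a list of self-pairs looks highly diverse.

3. For the primary comparison, we will delete the diagonal and training pairs from all candidate sets and delete self-interactions from the held-out positives. We will then select a new top 200 and compute precision and area under the precision-recall curve. Per-protein rankings will omit the query protein.

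4. Self-interaction prediction will be assessed on its own, against random self-pairs and self-pairs ordered by training degree, because self-interacting proteins tend to be well connected.

5. To detect hub bias, we will compare the masked rankings with the product of the two proteins' training degrees and stratify by degree. We will also inspect whether hits concentrate in a few dense families.

6. Follow-up pairs will come from the masked lists and run beside positive and random reference pairs. For each pair type tested, we will report positives/(positives + negatives), with counts and confidence intervals. Failed tests and autoactivators will be listed separately.

We will declare a predictor better at finding partners only if its advantage persists off the diagonal. A lead that disappears will be attributed to self-interaction prediction. Evidence for severe inflation is limited and does not implicate any whole class of models, so we will measure the change for each predictor.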